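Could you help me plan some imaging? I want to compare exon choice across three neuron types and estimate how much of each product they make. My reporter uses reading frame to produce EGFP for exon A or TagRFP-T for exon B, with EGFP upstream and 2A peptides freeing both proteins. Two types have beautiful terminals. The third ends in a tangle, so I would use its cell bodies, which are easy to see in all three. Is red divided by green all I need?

The most important change is to measure all three types in the same place. In Drosophila larval motor neurons, cacophony reporters for mutually exclusive exons are more biased toward the dominant exon in terminals than in cell bodies. If selective transport and local translation of the transcripts are responsible, the size of any shift could well vary with the reporter. Under your plan, the third type might stand out simply through where you measured it.

1. Choose cell bodies before collecting anything. Keep acquisition settings identical and unsaturated, and record the compartment with each ratio.

2. If you also want to use terminals, image both sites of one identified type in a few animals. Pool them for that type only if they agree within the precision your comparison needs.

3. Build a partner construct with the colors exchanged. TagRFP-T contains stop codons when read out of frame, so it cannot go upstream. Use EGFP and mRFP1 in both constructs, as either can take that position, and keep mRFP1 aggregates out of your measurements.

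4. Image the partner at the same settings. This is a serviceable check on whether a difference between types depends on the colors, since a difference in exon use should keep its direction when expressed as B/A.

5. Calibrate each type. Raw red/green includes differences in brightness and detection, so calculate exon B signal over exon A signal for each construct, multiply the two ratios, and take the square root. Assuming that the two constructs splice alike, this gives the molar ratio of reporter products.

6. If you need absolute proportions for the native gene, measure its transcripts independently, as they can differ substantially from the reporter estimate.

Start cloning the EGFP and mRFP1 pair, and make cell bodies your readout for all three types.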